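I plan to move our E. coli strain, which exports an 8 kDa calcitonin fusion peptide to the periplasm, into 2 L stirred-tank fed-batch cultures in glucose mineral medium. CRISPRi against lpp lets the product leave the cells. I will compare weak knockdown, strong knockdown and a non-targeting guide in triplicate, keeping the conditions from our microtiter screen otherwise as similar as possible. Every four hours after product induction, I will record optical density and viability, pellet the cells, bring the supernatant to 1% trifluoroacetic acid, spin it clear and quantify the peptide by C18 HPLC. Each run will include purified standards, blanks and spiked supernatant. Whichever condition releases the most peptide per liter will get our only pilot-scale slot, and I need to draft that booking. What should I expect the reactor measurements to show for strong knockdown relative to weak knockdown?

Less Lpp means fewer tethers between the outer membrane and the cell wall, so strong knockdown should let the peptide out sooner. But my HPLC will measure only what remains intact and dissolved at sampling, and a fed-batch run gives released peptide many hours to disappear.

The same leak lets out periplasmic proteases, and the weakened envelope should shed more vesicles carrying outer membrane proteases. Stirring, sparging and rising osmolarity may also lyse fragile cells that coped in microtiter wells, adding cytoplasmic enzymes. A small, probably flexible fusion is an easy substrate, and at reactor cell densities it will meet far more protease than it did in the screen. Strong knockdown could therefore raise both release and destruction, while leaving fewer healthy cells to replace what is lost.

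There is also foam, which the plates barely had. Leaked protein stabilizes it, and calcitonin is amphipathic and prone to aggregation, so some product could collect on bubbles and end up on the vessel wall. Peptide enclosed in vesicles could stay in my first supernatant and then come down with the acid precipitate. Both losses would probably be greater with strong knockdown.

Would my controls notice the vesicle loss? Spiked standard is free in solution, so it could be recovered perfectly while enclosed peptide goes out with the precipitate. Proteolysis and foam would remove product from the broth, but this would hide product that is still there, and hide most where the envelope is weakest. Success in the screen would not protect me, because vesicle formation and stability may change in the reactor.

Strong knockdown may therefore read lower than weak by HPLC, perhaps much lower, even if it releases more. I could not take that as evidence of destruction or poor production.

I will reserve untreated, unfiltered supernatant at every time point, heat it in SDS sample buffer to dissolve any vesicles, and run it on a Tricine gel beside a dilution series of purified peptide. Real losses to proteases or foam would lower both measurements, whereas a strong intact band with little HPLC signal would point to failed extraction. I will draft the booking with the guide left open and choose on the gel titers unless HPLC agrees with them.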